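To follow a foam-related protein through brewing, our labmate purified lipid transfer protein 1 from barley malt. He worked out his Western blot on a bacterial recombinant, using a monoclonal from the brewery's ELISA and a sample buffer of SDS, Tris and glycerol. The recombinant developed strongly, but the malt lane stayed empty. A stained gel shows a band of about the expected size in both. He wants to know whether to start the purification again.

A Western band appears only when the antibody can bind its epitope on the protein as it was prepared and transferred. An empty lane can therefore contain plenty of target, and natural and recombinant forms need not respond alike. With peanut Ara h 2, monoclonal 1C4 can overlook unreduced protein from roasted nuts while recognizing the unreduced recombinant. The reason is unknown, and whether this barley antibody behaves similarly needs checking.

Before repurifying, he should do the following.

1. Divide each preparation in two. Add one volume of 4× SDS buffer to three of sample, using buffer with 300 mM DTT for one half and none for the other.
2. Heat at 95 °C for 10 minutes, then load 2 µg per lane with a gap between treatments.
3. Stain one gel and blot its twin. If available, use a polyclonal on another blot, since it recognizes several epitopes.

He should adopt the condition that detects the malt protein, whatever the ELISA or disulfide content suggests. If only the stain and polyclonal succeed, he should suspect monoclonal recognition before blaming the purification.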